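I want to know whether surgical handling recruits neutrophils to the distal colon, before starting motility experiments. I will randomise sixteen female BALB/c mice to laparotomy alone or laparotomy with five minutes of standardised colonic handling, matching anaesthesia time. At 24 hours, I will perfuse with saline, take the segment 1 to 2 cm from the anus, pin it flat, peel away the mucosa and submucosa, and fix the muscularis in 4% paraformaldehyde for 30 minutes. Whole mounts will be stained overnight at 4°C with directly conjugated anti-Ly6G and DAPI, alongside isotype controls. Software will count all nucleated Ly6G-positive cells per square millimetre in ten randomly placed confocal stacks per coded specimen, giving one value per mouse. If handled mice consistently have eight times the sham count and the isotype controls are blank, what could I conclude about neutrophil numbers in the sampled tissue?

Opening the abdomen causes inflammation by itself, but both groups undergo laparotomy for the same anaesthesia time, and allocation is random. I can therefore attribute a consistent difference to handling, provided the count really represents neutrophils.

Ly6G is a good marker for that purpose in mice. Unlike Gr-1 staining, which also detects Ly6C, it largely avoids confusion with incoming monocytes. Inflamed muscularis contains cells that can bind antibodies through Fc receptors or fluoresce on their own, but either effect should appear in the isotype controls, and those are blank. Direct conjugation removes background from a secondary antibody, and requiring a nucleus excludes most debris.

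Could I be counting blood in dilated vessels? Saline perfusion removes most freely circulating cells. Some neutrophils stuck to vessel walls may remain, so I cannot say that every cell has crossed the endothelium, but adherent cells are part of recruitment and are within the tissue I sampled.

Handling might also change how the specimen stretches, peels or admits antibody. Stretch alters cells per square millimetre, yet pinned sheets of the same segment could hardly differ eightfold in area. Mouse muscularis is thin, and with light fixation and overnight staining I find it implausible that seven of every eight neutrophils would be hidden in shams alone. These effects might adjust the ratio, as would noise in a low sham count, but they are too small to create it. Random fields, coded specimens and software counting prevent me from favouring inflamed patches, and one value per mouse keeps the replication honest.

I would conclude with high confidence that handling substantially increases neutrophil numbers in the muscularis 1 to 2 cm from the anus at 24 hours, by about eightfold per unit area over laparotomy alone. That answers the question I asked, and I would move on to the motility experiments without changing this design.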